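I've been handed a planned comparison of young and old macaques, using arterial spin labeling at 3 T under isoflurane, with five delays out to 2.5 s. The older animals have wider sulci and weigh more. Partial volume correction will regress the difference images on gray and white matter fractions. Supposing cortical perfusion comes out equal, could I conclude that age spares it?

My voxels hold three things, and the model declares one of them silent without testing it. When a real contribution is pinned at zero, the adjustable terms grow to cover it. Scoring rodent satiety as waiting time divided by meal size does this: it allows no baseline wait, so small meals look unduly satisfying.

My silent ingredient is cerebrospinal fluid (CSF). In people, labeled water enters it and lingers, inflating gray matter estimates by roughly 10% in cortex and 30% in choroid plexus. I can only suspect this in macaques, but wider sulci could flatter the old animals and hide a decline.

So equality wouldn't settle it. I'll include CSF as a third regressor at every delay, over 5×5 voxel kernels, and fit perfusion to the gray matter coefficient. Then I'll rerun without it. If I'm right, including CSF should lower estimates mainly beside sulci, and more in the old group. I won't read its coefficient as blood–CSF exchange, because it also collects arterial signal.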